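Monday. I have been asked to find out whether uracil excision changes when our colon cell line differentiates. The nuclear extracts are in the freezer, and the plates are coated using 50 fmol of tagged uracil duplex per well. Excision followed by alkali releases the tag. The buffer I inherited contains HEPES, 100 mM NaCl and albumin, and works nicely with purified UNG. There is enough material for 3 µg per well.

My instinct is to load generously, but every extra microgram also brings DNA-binding proteins, and my duplex is nearly all they have to settle on. That is probably why excision in such buffers is feeble at low loads and declines beyond about 0.5 µg. I could end up calling both extracts inactive, despite the salt and albumin.

So herring sperm DNA goes into the master mix at 1 µg/ml from the first plate, standards included.

The explanation is inferred and the threshold approximate, so I want my own check. I will expose wells to extract, then add excess UNG before the alkali. If they cleave less than wells that never saw extract, the substrate is probably still covered and I should titrate the competitor.

I will fit retained standard signal to y = A·exp(−Bx) + C and obtain activity from x = −ln[(y − C)/A]/B, staying off the plateau. Both extracts get a series from 0.5 to 4 µg, and I will compare them only where doubling protein doubles activity. Lesion-free wells must keep their tag.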